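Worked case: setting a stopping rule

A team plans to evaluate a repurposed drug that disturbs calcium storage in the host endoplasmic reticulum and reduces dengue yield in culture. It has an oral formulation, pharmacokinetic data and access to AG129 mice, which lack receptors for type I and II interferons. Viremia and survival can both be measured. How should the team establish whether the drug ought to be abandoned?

The available test bed was bred for one property, and may be abnormal in ways that matter for another. An activity can then vanish because of where it is measured. In fission yeast, a gene that kills spores lacking it can appear inert simply because the laboratory stock carries an antidote.

These mice are valued for their susceptibility, but the deletions that provide it could also remove the drug's means of working. Efficacy would be underestimated, possibly as zero.

Interferon signaling may be necessary for a host-directed antiviral even when its recognized action lies elsewhere. This is unproven, but can be examined before any dosing. Compare drug with vehicle in bone marrow-derived macrophages from AG129 and wild-type mice, using matched conditions and nontoxic concentrations. Measure viral RNA and infectious titer, expressing inhibition against each genotype's own vehicle control. If both respond, failure in adequately exposed mice supports stopping. If only wild-type cells respond, treat such a failure as unresolved and test primary human cells.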